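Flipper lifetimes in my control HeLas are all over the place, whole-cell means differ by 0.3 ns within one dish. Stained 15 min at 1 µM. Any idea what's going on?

My best bet is the whole-cell averaging. Internalised Flipper reads much shorter than plasma membrane, so variable uptake shifts the mean. Reanalyse with membrane-only masks, and if the spread shrinks, keep those and image within about 30 minutes of staining. On glass, attached membrane also reads shorter than free membrane, so focus and spreading matter. In basal images, try excluding the outer 2 µm, where the two mix.

Otherwise, plot lifetime against photon count, time since staining and number of neighbours. Scatter among dim cells suggests noisy fits, so pool at least 10,000 photons per mask, fit two components and report the longer. Drift suggests continuing uptake or cooling, so fix the timing and temperature. Crowding changes lipid packing, so compare similarly surrounded cells at one focal height.

Any remaining spread is probably biological, and imaging the same cells before and after treatment cancels much of it. Use serum-free medium, since serum extracts the dye.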